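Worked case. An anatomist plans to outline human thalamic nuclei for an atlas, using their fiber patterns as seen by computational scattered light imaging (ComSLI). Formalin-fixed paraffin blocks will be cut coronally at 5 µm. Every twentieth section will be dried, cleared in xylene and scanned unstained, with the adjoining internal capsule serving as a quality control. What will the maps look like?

Notice that the preparation makes the specimen more transparent, while the instrument records scattered light. Both properties depend on refractive index differences, so a treatment that seems to clean away background may also erase signal. A strongly scattering control can survive such treatment when the target does not.

The internal capsule is such a control. It should map well, as should large white matter bundles crossing the thalamus. If the gray matter between them behaves like cortex, it will be largely noise, probably because paraffin supplies much of the contrast around fine fibers, though fiber-rich nuclei may fare better. Distinct nuclei could then be drawn as one featureless territory.

The anatomist should scan before removing the wax. Although the evidence is slim, paraffin sections scatter strongly and give orientations in both tissue classes, whereas dewaxed sections lose gray matter and regain only some with staining. The slides should be dried below the wax's melting point and kept away from xylene, alcohols and solvent-based mountants. Exposure is set on the waxed section. Quality is then judged inside the nuclei themselves, by looking for clear peak pairs and coherent local directions before any slide is dewaxed.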